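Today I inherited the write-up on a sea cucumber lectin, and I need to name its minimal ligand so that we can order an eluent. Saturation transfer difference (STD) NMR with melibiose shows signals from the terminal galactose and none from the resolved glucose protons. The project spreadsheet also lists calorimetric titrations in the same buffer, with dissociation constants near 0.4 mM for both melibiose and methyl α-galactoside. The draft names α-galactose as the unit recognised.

Could the glucose be needed despite its silence? That happens when a neighbouring sugar binds through hydroxyls or beside overlapped protons, supplying affinity that the spectrum does not reveal. Removing it then weakens binding, perhaps beyond detection.

Here, though, the methyl galactoside binds as tightly as melibiose. Dropping glucose costs nothing measurable, so there is no hidden requirement to pursue. I will keep the draft's assignment, present the STD map as usual with the dissociation constants beside it, and order methyl α-galactoside for elution.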